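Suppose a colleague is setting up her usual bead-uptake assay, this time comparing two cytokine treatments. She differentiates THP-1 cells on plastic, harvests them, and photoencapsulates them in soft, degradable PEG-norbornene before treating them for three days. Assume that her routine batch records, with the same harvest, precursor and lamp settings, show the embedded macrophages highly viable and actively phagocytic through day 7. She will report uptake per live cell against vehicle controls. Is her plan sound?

Yes, it is. The step that deserves a second look is the encapsulation of cells that are already macrophages. THP-1 cells differentiated on plastic can survive poorly in a photopolymerized PEG gel, even one that they tolerate as monocytes. The reason is uncertain, with harvest injury and sensitivity to curing radicals both possible. Someone starting afresh would therefore usually embed monocytes and differentiate them afterward.

However, the outcome differs from lab to lab, and a check in one's own system is what settles it. Her batch records provide that check. They cover differentiated cells, use the same harvest and cure, and show both survival and the function she intends to measure for longer than this experiment lasts. Reversing the order would require extra gels to confirm differentiation and would solve no problem that she has.

She should keep her normal viability stain in both treatment groups and the vehicle controls, and run the comparison as planned.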